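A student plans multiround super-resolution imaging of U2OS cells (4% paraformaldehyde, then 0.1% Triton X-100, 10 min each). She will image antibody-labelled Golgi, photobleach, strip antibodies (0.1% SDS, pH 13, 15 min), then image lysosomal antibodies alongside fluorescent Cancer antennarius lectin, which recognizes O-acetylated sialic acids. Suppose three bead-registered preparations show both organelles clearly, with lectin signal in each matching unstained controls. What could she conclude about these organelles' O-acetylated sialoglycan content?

Let's follow the lectin's target through the protocol. It needs an O-acetyl group on sialic acid, and that group is attached by an ester bond. Before adding the lectin, we hold the cells at pH 13, roughly 0.1 M hydroxide, for 15 minutes. That is essentially the treatment used deliberately to remove sialic acid O-acetyl groups. To explain a blank image, hydrolysis would have to be nearly complete, and under these conditions we should expect it to be. Formaldehyde fixation does not protect these esters.

We might also worry about detergent extraction. Triton and SDS can remove much of the glycolipid, including O-acetylated gangliosides, although crosslinked glycoproteins should largely remain. That adds to the loss, but even a perfectly retained glycoprotein would have lost the feature this lectin recognizes.

Do the clear organelle images reassure us? The Golgi was imaged before stripping, and the lysosomal antibodies show only that their protein epitopes survived. Three preparations would simply repeat the same chemistry.

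So she can conclude nothing about the original O-acetylated sialoglycan content of either organelle, because we would expect background signal whether it was abundant or absent. She should image the lectin in the first round, before any stripping, near neutral pH and with the calcium it needs. We would include a known positive, such as bovine submaxillary mucin, and an alkali-treated sister sample as the specificity control. If glycolipids matter, she also needs gentler permeabilization. Only a negative result in unstripped cells, with a working positive control, would suggest that accessible targets are below detection.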